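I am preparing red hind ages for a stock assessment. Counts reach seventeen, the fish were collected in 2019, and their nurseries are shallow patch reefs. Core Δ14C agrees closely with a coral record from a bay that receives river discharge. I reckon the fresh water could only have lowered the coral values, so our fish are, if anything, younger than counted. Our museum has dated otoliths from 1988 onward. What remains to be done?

Coral records like this often come from a single colony, chosen to track runoff and sometimes sampled only in unusual years. They can be smooth without representing what fish record. Although fresh water can lower Δ14C, your coral could still lie above local otoliths, and then your fish would be older than counted.

Let the museum collection settle the sign. Choose 25 to 30 adults across its years and sites, and mill about 0.2 mm deep along the ridges beside the sulcus. That material formed shortly before capture, so you can date it to its formation midpoint without knowing the birth year. Fit Δ14C against date with 95% prediction intervals, and check the coral's slope and height against that fit.

The age error implied by your match is approximately −(coral − otolith Δ14C) / |slope|. With a decline near 2.3‰ annually, each 2.3‰ of coral excess hides a year.

Then find which age shift, from minus three to plus three years, minimises squared core residuals from the otolith fit. A positive shift indicates undercounting. Report near ties as unresolved.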